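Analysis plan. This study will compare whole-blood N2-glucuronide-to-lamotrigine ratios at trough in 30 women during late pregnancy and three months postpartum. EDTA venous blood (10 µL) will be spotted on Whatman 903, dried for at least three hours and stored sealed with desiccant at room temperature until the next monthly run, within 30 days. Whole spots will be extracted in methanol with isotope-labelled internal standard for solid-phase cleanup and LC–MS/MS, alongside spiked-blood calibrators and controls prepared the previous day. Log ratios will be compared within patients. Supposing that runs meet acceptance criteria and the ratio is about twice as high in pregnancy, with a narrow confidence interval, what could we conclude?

Each woman serves as her own control, and the metabolite-to-parent ratio at steady-state trough is largely independent of dose. The estimate will be the exponentiated mean of the paired log differences, with its 95% confidence interval.

Patient spots will be up to 30 days old while calibrators are fresh, so run acceptance alone will not reveal losses during storage. To create a twofold difference, however, storage would have to halve the ratio in postpartum spots relative to pregnancy spots. Lamotrigine is chemically robust, and its quaternary N2-glucuronide lacks the reactivity of an acyl glucuronide, particularly when kept dry. Both visits also feed into the same monthly schedule, so their storage times should be similar. Any modest loss would mostly cancel in the paired comparison or add a little scatter.

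Haematocrit does differ systematically between visits, but extracting the whole of a fixed-volume spot removes the bias from spreading. Because the glucuronide stays mainly in plasma, a fall in haematocrit from about 0.40 to 0.34 could raise the whole-blood ratio by roughly 10%, far short of a doubling.

Physiologically, the ratio reflects clearance of lamotrigine to the glucuronide divided by renal clearance of that glucuronide. Filtration rises in pregnancy, which would tend to lower the ratio, so faster renal elimination cannot explain the increase. Greater UGT1A4 activity under high oestrogen concentrations would explain it, and by three months postpartum pregnancy-related changes should have resolved.

We would conclude that the whole-blood N2-glucuronide-to-lamotrigine ratio is about twice as high in late pregnancy as postpartum, supporting a substantial increase in lamotrigine glucuronidation during pregnancy.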